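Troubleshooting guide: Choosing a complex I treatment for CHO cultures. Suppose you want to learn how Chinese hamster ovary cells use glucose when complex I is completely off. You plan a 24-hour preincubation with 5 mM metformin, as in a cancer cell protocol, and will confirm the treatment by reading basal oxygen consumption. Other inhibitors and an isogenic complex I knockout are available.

Problem: Basal respiration can vanish without a complete or specific block. In SKOV3, HCT116 and B16-F10 cells, a day with 2–10 mM metformin removes basal respiration. Removing maximal respiration takes 50 mM, and knockouts already slow below that. CHO cells need their own check.

Fix: Try EVP 4593 or BAY 87-2243, but titrate around any borrowed dose. Acute requirements differ among those lines about twofold for the former and twentyfold for the latter.

Record baseline, then add inhibitor, oligomycin, independently optimized FCCP, and rotenone/antimycin A. Keep DMSO uniform and within 0.1%. Pick the lowest dose that leaves no maximal respiration, and check it at your intended exposure time.

Verify: Compare drug with vehicle over 72 hours of growth in high-glucose medium containing pyruvate and uridine. Parental cells should slow and knockouts should not. After permeabilization, ATP production should fall sharply with pyruvate/malate but persist with succinate.

Decision: Measure glucose use with a treatment that passes these checks, whatever its concentration. Drop any treatment that slows the knockout.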